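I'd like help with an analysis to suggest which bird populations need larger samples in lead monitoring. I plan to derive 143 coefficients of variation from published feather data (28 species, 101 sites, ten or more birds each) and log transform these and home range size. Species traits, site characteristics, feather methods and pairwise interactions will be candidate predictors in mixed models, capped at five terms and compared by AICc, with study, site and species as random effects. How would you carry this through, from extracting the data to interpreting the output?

Your raw material sets the limits, so start by extracting the arithmetic mean, SD, sample size, feather type, washing method and handling of non-detects. Convert standard errors to SDs, since confusing them costs at least threefold here. Flag heavily censored datasets, where substituted values can distort the spread.

The quantity that can saturate is the CV itself. For non-negative data it cannot exceed the square root of the sample size, about 3.2 for ten birds, and small samples often miss the rare, heavily contaminated individual. As rough lognormal estimates, true CVs of 0.5, 1 and 2 would typically read as 0.45, 0.8 and 1.1 in ten birds. This compresses differences but largely preserves their order, so it matters more for prescribing numbers than for your aim of identifying priorities. Sampling noise in natural-log CV is roughly 0.3 at that size, against 1.1 for a threefold contrast between populations.

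Information could also run out. Five terms is reasonable for 143 values, but species traits rest on only 28 species, and most sites contribute one value. Count each factor coefficient towards your cap and include interactions only with their main effects. The site variance may collapse to zero, which does little harm to the fixed effects.

I would go ahead. Centre the predictors, avoid pairing strongly correlated ones such as mass and range, and allow greater residual variance for smaller samples. Compare models on identical rows using maximum likelihood, include a null model, and refit the supported ones by REML. Check residuals, leave out studies in turn, and see whether adding log sample size changes the ranking. Read effects shared by the leading models as associations, with exponentiated coefficients giving CV ratios. Required sampling scales with CV squared, so a 1.4-fold higher CV means twice the birds. Estimating a mean within 20% at 95% confidence takes roughly 25 birds at a CV of 0.5 and 100 at 1, but present such figures as minimums for the most variable populations.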